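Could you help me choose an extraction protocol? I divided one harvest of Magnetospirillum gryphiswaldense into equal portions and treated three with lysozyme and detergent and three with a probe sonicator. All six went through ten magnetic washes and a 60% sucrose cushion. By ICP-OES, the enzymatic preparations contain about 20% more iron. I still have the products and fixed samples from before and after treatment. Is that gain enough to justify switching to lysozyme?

Don't switch yet, because poorer lysis could explain the whole gain. Intact cells follow the magnet and can pass through the cushion. Only about 25–45% of their iron may be magnetite, and they retain the remainder, which broken cells lose during washing.

1. Count cells in your before and after samples with a permeant DNA stain. For each portion, divide the after count by the before count, allowing for dilution, to get the unlysed fraction u.

2. Calculate measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)]. Let f, magnetite's share of cellular iron, span 0.25–0.45, and k, the recovery of cells relative to free magnetosomes, span 0–1. At 90% lysis and equal recovery, the excess is roughly 25–45%. If your 20% falls within your calculated range, don't call it better yield.

3. Search many low-magnification electron microscopy fields. If cells remain, disrupt, purify and measure again.

These estimates are not validated corrections, so compare a thoroughly disrupted, rewashed aliquot with one that is only rewashed. Extra iron loss as cells disappear supports carryover. Meanwhile, keep sonicating.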